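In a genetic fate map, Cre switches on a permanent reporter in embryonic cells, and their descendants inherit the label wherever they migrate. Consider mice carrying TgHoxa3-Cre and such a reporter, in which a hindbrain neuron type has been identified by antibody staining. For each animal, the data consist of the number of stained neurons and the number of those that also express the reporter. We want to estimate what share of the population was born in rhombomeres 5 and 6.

Begin with the quantity measured in each animal:

F = (reporter-positive, marker-positive cells) / (all marker-positive cells).

A neuron is labeled only if it or an ancestor expressed Cre. With complete recombination and no late expression, F therefore equals the sum of the shares born in each region the driver covers.

Let a, b and c be the shares from r5, rostral r6 and caudal r6. We want a + b + c. Despite its r5/r6 description, TgHoxa3-Cre omits caudal r6, so:

F(Hoxa3) = a + b.

Because c does not appear, a value of zero is compatible with every neuron coming from r6. An r5 control confirms efficiency in r5 and leaves c equally unknown.

Three unknowns require two more measurements. MafB-Cre spans both segments completely, and Egr2-Cre marks r3 and r5. Provided r3 contributes nothing:

F(MafB) = a + b + c, and F(Egr2) = a.

Thus MafB-Cre supplies the desired total. Subtracting the means across animals gives its parts:

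b = F(Hoxa3) − F(Egr2), and c = F(MafB) − F(Hoxa3).

The share born elsewhere is 1 − F(MafB).

Each assumption now dictates a step. The fractions must be comparable, so cross the three drivers separately to an identical reporter, ideally nuclear. The domains must be as stated, so examine matched embryos during specification, for example at E11.5. Locate the r5/r6 border from the Egr2-Cre stripe and measure each remaining driver's caudal extent. Label near the otic vesicle cannot establish this, and edges may move with reporter or background.

Mosaic recombination lowers F, so intermediate values need not mean mixed origin. MafB expression in differentiated neurons and microglia can add label unrelated to birthplace, so check the scored cells for late Cre.

Lastly, c is inferred by difference, and the underlying evidence is slim. Where feasible, disrupt a gene the neurons require with each driver. A caudal r6 population should be lost only with MafB-Cre.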